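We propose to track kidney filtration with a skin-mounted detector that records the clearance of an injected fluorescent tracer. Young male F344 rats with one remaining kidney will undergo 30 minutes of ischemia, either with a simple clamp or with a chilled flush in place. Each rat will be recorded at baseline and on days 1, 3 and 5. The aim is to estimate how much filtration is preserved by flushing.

The primary flush will be histidine-tryptophan-ketoglutarate (HTK) at 4 °C. Saline will not be treated as a protected reference, because a cold saline flush produces worse and longer injury than clamping alone in this model. Flushing also adds vessel surgery, which may contribute, so a comparison with clamping cannot isolate the effect of the fluid.

Results differ between labs, and HTK's advantage over saline rests on urea through day 3. We will therefore check both urea and tracer clearance in five concurrent groups: sham, clamp only, vessel incision and repair without flushing, 4 °C saline and 4 °C HTK. Ischemia time and flush pressure will be matched wherever they apply.

The primary contrast will be day 1 clearance after HTK versus unflushed repair, with a confidence interval. HTK versus saline will be secondary. Group size will be about 16(s/d)² + 1 plus losses, using the pilot difference d and standard deviation s, for 80% power at a two-sided α of 0.05.

We will conclude that flushing preserves filtration only if HTK outperforms the unflushed repair group.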